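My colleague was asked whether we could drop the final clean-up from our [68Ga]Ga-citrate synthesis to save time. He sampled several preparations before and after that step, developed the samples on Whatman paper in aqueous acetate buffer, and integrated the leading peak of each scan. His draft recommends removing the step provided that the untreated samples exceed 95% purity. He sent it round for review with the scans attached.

These scans cannot yet support the decision, because the assay may miss the very impurity that the clean-up should remove. Under his conditions, uncomplexed gallium can appear both near Rf 0.2 and beneath the product at 0.95. Supposing half of it migrated, crude material of 94% purity would pass at 97%, and nothing in its trace would look wrong.

The essential revision is to measure fresh samples on iTLC-SG. The mobile phase can remain acetate, made from 1.36 g sodium acetate trihydrate and 0.58 mL glacial acetic acid in 100 mL water. Since other laboratories' experience is inconsistent, he should begin with separate eluate and product controls. The eluate must form one peak, near 0.1, and leave the product position, near 0.9, clear. Should that fail, he can try the same controls on iTLC-SG with methanol/acetic acid (9:1).

He should then spot a few microlitres of each crude and cleaned sample and let the solvent travel some 8–10 cm, handling all strips alike. Each scan is divided at the baseline between the control peaks, at roughly 0.5. With background and decay accounted for, percentage purity is 100 times the product counts divided by the counts on the entire strip.

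Every sample also needs a second iTLC-SG strip in acid-citrate-dextrose solution A. This sends product and free gallium to the front together, so it measures only colloid, as the percentage of total counts at the origin. That colloid should already be among the acetate strip's origin counts and must not be subtracted again.

If he challenges the assay with added gallium near the limit, he should allow for excess citrate complexing some of the spike, which can lower recovery even when separation is good.

The case for dropping the clean-up can go forward only if the crude preparations consistently exceed 95% when measured this way.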